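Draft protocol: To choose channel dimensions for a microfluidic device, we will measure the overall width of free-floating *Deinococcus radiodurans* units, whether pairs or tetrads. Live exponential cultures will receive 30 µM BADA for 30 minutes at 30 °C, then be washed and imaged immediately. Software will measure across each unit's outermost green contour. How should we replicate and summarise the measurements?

Comments: Any summary will inherit errors from boundaries that the label misses. BADA leaves this organism's septa essentially unmarked, so a measurement of individual cells could merge sisters and overstate their size.

Here, though, the quantity is the outside width of the whole unit, which is the same however many partitions lie within it. The outer wall does label under these conditions, so the green contour is suitable as it stands.

1. Grow three independent cultures on separate days.
2. Measure about 100 isolated units from each, focused at their widest plane.
3. Report each culture's median and 95th percentile, and size the channels with clearance above the upper end of the distribution.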